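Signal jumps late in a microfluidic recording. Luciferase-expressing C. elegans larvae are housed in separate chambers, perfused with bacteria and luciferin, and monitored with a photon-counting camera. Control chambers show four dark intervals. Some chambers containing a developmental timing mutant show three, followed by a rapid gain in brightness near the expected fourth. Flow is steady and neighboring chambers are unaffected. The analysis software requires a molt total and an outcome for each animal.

Dark intervals occur because molting larvae stop taking in luciferin. A molt can also appear as a sharp gain when the pharyngeal cuticle fails to detach, although the source of that extra light is unsettled. Entering "three molts, burst, dead" could therefore be wrong on all three counts.

Check whether the gain replaces a dark interval or follows a completed final one. The former suggests failed shedding, while the latter makes vulval bursting worth considering.

Stop the recording and retrieve the affected worms by chamber, together with mutants that gave normal signals. Do not inspect plate cultures in their place, as the problem can be specific to growth in liquid.

Using differential interference contrast, examine the head for cuticle caught by the mouth plug or a partly extracted pharynx. If you see this, enter four molts attempted and three completed, and assess survival separately. If tissue has come out through the vulva, enter bursting and at least three molts.

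Record the chamber conditions and leave unexamined animals unresolved. Support for this pattern comes only from endpoint microscopy of one double mutant.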